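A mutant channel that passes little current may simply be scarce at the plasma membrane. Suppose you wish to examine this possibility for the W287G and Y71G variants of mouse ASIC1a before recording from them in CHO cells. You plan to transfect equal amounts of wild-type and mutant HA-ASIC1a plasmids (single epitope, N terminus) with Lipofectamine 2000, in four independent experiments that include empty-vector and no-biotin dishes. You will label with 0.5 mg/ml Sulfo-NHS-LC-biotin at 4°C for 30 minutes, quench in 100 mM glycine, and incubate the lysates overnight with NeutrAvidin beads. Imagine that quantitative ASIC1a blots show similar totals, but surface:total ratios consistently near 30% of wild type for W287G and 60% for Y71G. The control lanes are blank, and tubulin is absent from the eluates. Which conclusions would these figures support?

Let's imagine that we report a surface deficit and later prove wrong, despite clean controls. Where could the error have entered? The blank lanes exclude nonspecific antibody signal and bead binding, and the absence of tubulin argues against labelling inside broken cells. What they can't show is whether our construct behaves like the native channel, or whether each surface channel is equally likely to be captured.

We can start with the HA tag. It sits on a cytoplasmic terminus and could alter expression or delivery. However, all three constructs carry it, so a general effect largely cancels in the comparison. To create these differences, it would have to hinder the mutants selectively, cutting one by about threefold. Y71 and W287 lie on the extracellular side, where the first transmembrane helix meets the base of the thumb, across the membrane from one small epitope. Such an interaction is unlikely, and disturbed folding at that junction is a much simpler explanation.

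Next we can ask whether the mutants reach the surface but label poorly. The reagent reacts with primary amines, and neither substitution removes a lysine. The large ectodomain offers many, and very few biotins are needed for capture. A conformational change would have to hide most of them to lose 40–70% of the recovery, which is also unlikely. Similar totals further argue against unequal bead loading.

We can therefore conclude that both mutations reduce steady-state surface abundance in CHO cells, W287G by about 70% and Y71G by about 40%, without reducing total protein. The assay doesn't distinguish impaired folding or export from faster internalisation. When we record, scarcity alone would predict current densities of roughly 30% and 60% of wild type. Much smaller currents at saturating acid would point to an additional gating or conductance defect.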